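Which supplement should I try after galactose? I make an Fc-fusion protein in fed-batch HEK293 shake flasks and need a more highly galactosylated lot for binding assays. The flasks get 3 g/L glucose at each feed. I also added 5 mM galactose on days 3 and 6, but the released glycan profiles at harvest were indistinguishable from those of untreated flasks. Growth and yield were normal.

Flat profiles like yours can arise when a little test sugar enters a culture that keeps receiving plenty of glucose. Each of your additions was about 0.9 g/L, given only twice, against 3 g/L of glucose at every feed. Galactose may have stayed too scarce to matter. Before switching supplements, retest it in place of part of the glucose.

1. Keep total sugar at 3 g/L per feed and make galactose 0, 10, 21, 42 or 83% of it by mass.
2. For a fraction f, add 3 × f g/L of galactose and 3 × (1 − f) g/L of glucose. Multiply by culture volume and divide by stock concentration to get volumes. At 42%, a 100 mL culture needs 1.26 mL of galactose and 1.74 mL of glucose from 100 g/L stocks.
3. Use that mixture at every scheduled sugar feed. Day 4 is a reasonable start for a two-week run.
4. Measure residual glucose, viability and osmolality. Where glucose is exhausted, reduce f, because routine rescue additions would alter the proportion you are testing.
5. Compare galactosylation and yield with the glucose-only flasks, and take the smallest fraction that gives enough of both.
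6. Confirm it with your own line in a pH-controlled bioreactor before scaling up, as the size of the shift can change.

This advice rests on a few related CHO lines, and findings elsewhere are mixed, so treat HEK293 as something to verify. Competition with glucose is also unproven, since the new regimen changes dose and timing too. Add flasks that get the same galactose schedule with all 3 g/L of glucose. If they respond equally, more galactose given more often was all you needed. If neither set responds, you have good reason to move on.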